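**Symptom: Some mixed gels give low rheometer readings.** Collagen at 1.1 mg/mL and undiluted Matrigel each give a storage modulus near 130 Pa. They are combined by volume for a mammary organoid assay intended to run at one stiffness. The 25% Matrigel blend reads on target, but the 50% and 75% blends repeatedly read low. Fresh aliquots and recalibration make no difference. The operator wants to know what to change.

**Likely cause:** The softness is real, so remaking the same recipe will not help. Collagen has fallen to 0.55 and about 0.28 mg/mL, and halving its concentration reduces G′ roughly four- to eightfold. The Matrigel is also diluted and may hinder fibril connections. The dip's depth and position are poorly established and may vary between materials.

**Check:** Measure a dilution series of each ingredient and take the log-log slopes, a for collagen and b for Matrigel. For Matrigel fraction f, dilution alone predicts G′ = 130(1−f)^a + 130f^b. Provisional exponents of two give 65 Pa at the midpoint. Triplicate readings above the curve suggest reinforcement, and readings below it suggest interference. The formula is unvalidated and can overpredict softening at 25%. Also compare fibrils by confocal reflection against collagen equally diluted with buffer.

**Remedy:** Use concentrated collagen to keep 1.1 mg/mL in each blend, then repeat the rheometry, because stiffening is now possible. Do not attribute organoid behaviour in the soft gels to ligands alone.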